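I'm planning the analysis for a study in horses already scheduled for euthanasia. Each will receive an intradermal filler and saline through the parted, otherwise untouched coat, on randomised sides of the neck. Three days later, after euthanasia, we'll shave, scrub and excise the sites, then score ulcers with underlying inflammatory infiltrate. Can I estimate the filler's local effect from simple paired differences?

Variation between horses is the usual worry, but each animal supplies both sites, so pairing handles it.

I did pause over the shaving and scrubbing, since a control procedure that mimics the treatment makes its effect look smaller. In yeast, for instance, high doses of the control compound D-serine prolong survival and so disguise part of L-serine's benefit. In a living horse, shaving and scrubbing can leave unseen ulcers and inflammation days later, masking epidermal injury from an injection.

That requires time and a circulation to deliver inflammatory cells. Your preparation comes after death, so even a razor nick cannot become the inflamed ulcer that you are scoring. Go ahead with the paired analysis: score blind, take filler minus saline for each horse, and report the difference with its confidence interval, counting horses as the replicates.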